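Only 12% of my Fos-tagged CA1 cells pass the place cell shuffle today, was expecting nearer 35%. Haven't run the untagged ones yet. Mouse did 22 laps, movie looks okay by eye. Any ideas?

Run the untagged cells through the identical analysis first. If they're also low, suspect the session or pipeline, which is my bet with only 22 laps. Then check these in order:

1. You may have too little usable running. Count complete laps after filtering at about 2 to 5 cm/s, then cut a good session down to match. If its fraction falls similarly, aim for 40 or more laps next time.
2. Position and imaging may be misaligned. Compare frame and trigger counts, and inspect lap-by-position plots. Fields sliding together suggest a synchronisation or lap reset error.
3. The shuffle may be too strict. Circularly shift each trace about 1,000 times, use the 95th percentile, and process real and shuffled data identically. Check that your expected 35% used the same criterion and denominator.
4. Slow axial drift is easy to miss by eye. Compare mean images from the first and last few minutes, and exclude cells that fade.

If untagged cells look normal, match the groups for event rate and signal quality, and check your sample size, since 3 of 25 cells is compatible with about 30%. A remaining gap could be real, especially if tagging happened in another context. Repeat across mice with the threshold unchanged.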